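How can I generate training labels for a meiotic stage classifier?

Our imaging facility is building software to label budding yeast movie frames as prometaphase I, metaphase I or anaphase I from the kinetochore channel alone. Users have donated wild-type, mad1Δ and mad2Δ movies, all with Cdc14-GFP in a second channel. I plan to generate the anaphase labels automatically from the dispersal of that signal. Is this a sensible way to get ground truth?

Best answer: Your green signal disperses when a phosphatase leaves the nucleolus, whereas homologs separate when cohesin on chromosome arms is cleaved. Release is a reasonable proxy for separation in wild type and mad3Δ. In mad1Δ and mad2Δ, however, it often happens while kinetochores still form one cluster. Your software would learn to call some prometaphase frames anaphase.

Collect training movies with Rec8-GFP and red kinetochores. Label prometaphase from kinetochore reclustering until splitting, and metaphase from splitting until bulk Rec8 begins its sudden, persistent decline. Anaphase starts there, even though pericentromeric Rec8 lingers. Verify against poleward movement in each strain before freezing the rule.

Avoid imposing wild-type stage lengths, because these mutants spend longer in the first stage and less time in the second. Evaluate the predicted durations separately, as errors could cancel in a total.

To audit the donated movies, subtract splitting time from release time and flag negative values without discarding those cells. This reversal isn't established for mitosis, meiosis II or other species, so check event order before extending the software.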